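In at least one low-complexity domain, a His-tagged TDP-43 fragment dissolved from lyophilized powder into 10 mM phosphate at nominal pH 6.0, raising the protein concentration from 40 to 100 μM gives smaller droplets. At 40 μM, droplets are a few micrometers across and fuse. At 100 μM, they are under a micrometer and do not fuse. At 200 μM, there is still no clear fusion, and turbidity falls to about that of a 20 μM sample. Diluting from 200 to 100 μM makes the sample cloudier, with more and bigger droplets within a couple of minutes. The usual response to a clear sample or tiny droplets is to add protein, which here can waste material and take you further from fusion.

The cause is unproven. Contacts between the helices of neighboring molecules may become too strong and stall droplet growth. Alternatively, purification acid carried in with the powder may lower the pH and reduce phase separation. Either way, low turbidity alone cannot tell you whether you have too little protein or too much.

1. For this domain and buffer, prepare about 40 μM protein and image after 5 min at 25 °C. Fusion is better there than at 20, 100 or 200 μM. Judge droplet size and fusion under the microscope.
2. If you need 100 μM, add yeast RNA to a final 20 ng/μL. This gives fusing droplets within minutes, but it does not delay the onset of aggregation, and you are then studying a protein–RNA system.
3. If you need a concentrated sample without RNA and it fails to fuse, measure its final pH and that of a fusing 40 μM sample with a microelectrode. If they differ, remake the concentrated sample to match and compare them at the same age. If fusion returns, keep the concentration and control the pH. If droplets fail to fuse at matched pH, prepare fresh samples in twofold steps downward and use the one that fuses best.

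A clear sample can also reflect the buffer, as this domain forms very few droplets at 70 μM in 20 mM MES at pH 5.5. The concentration effect is unproven for other proteins, buffers and preparation methods, so allow for it without assuming it. In those cases, first try twofold steps upward from the lowest concentration that gives droplets, at matched final pH and age. Choose the concentration by droplet size and fusion, and look at a more dilute sample before adding protein.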